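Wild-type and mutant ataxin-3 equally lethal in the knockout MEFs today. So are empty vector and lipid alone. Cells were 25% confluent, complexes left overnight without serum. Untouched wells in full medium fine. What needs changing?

Change the transfection conditions first. Lipid alone kills, so today's plate says nothing about ataxin-3. Sparse cells receive a large dose of lipid each, and a night without serum makes that much harder to survive.

Seed so the MEFs are 70 to 80% confluent at transfection. Form the complexes in serum-free medium, but add them to cells in complete medium without antibiotics, and replace it after four to six hours. Most current lipids work well in serum once the complexes have formed. For a 24-well plate, start with 500 ng DNA and 1 µl of a Lipofectamine-type reagent in 500 µl per well.

Before returning to the ataxin-3 constructs, run one small plate with a GFP plasmid, trying 0.5, 1 and 1.5 µl lipid against 250 and 500 ng DNA. Include lipid-only wells, plus wells left overnight without serum or lipid. Your untouched cells had full medium, so you can't yet separate starvation from lipid damage, and the knockout could be sensitive to either. Look at 24 and 48 hours, and take the condition with the most green cells that keeps viability above roughly 85% of untouched. If lipid alone is now harmless but adding DNA kills, lower the DNA and use an endotoxin-free prep.

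MEFs often transfect poorly, so gentle conditions may leave too few expressing cells for a whole-well viability assay. Below about 30% positive, score death only in GFP-positive cells, or move to nucleofection or lentivirus. Those are also the fallback if every useful lipid dose is toxic.

Once empty vector looks close to untouched, compare wild type and mutant at 48 and 72 hours, with a blot to check for similar expression. Keep the stacking gel on for the transfer, because aggregated expanded ataxin-3 can lodge there and make the mutant look underexpressed.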